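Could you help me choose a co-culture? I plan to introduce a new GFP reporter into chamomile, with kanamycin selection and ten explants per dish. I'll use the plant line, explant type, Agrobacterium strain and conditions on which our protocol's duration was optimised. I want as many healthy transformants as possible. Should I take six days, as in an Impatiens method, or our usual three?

A short standard duration is worth questioning, since it can cut off a slow tissue and make it appear untransformable. That happens with Impatiens walleriana bud clusters. They give little at the customary two or three days and need six or seven, on almost dry filter paper to restrain the bacteria.

For that error to arise, however, the deadline must come from something faster than the material being tested. Yours was optimised on this very line, explant and strain, and it agrees with chamomile's known optimum of about three days. There is no borrowed deadline here, and the long Impatiens schedule answers a need particular to that tissue. Co-cultivate for your usual three days, then transfer to selection as normal.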